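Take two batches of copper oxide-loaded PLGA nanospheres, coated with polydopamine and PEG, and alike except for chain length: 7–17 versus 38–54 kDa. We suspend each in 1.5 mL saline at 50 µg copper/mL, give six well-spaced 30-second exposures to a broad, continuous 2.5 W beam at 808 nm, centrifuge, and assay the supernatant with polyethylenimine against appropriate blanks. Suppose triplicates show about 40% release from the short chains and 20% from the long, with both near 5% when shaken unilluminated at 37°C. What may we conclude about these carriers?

Your assay responds to copper that remains in the supernatant and can complex with polyethylenimine. Shed polydopamine or unpelleted spheres could add absorbance, particularly in the ultraviolet, while liberated oxide that pellets would be missed. But your readings correspond to about 20 and 10 µg copper/mL, against 2.5 in the dark. Without extra release, interference would have to supply most of the signal and differ substantially between similarly coated batches. Appropriate blanks, including illuminated copper-free carriers, would reveal background on that scale.

You might also wonder whether the laser simply decomposes the polymer. Each exposure delivers 75 J to about 1.5 g of water, giving a rise of roughly 12°C even with complete absorption and no heat loss. Spacing the exposures limits accumulation, and nanospheres under a broad continuous beam shed heat too quickly to become much hotter than the surrounding liquid. Thermal decomposition of PLGA needs temperatures above roughly 200°C, far out of reach. Its glass transition, however, is roughly 30–45°C when hydrated and is generally lower for shorter chains. Softening and faster diffusion are therefore much more plausible, and would favour the batch that you see releasing more.

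You can conclude that illumination promotes copper release from both carriers, and that the short-chain formulation releases about twice as much assayable copper under this protocol, or about 35 versus 15 percentage points above the dark baseline. Photothermal heating of a more mobile, permeable matrix is the likeliest explanation. The measurement does not establish whether copper leaves as ions or as small oxide particles, or whether light does anything beyond warming. A dark sample taken through the same temperature profile would address that last point, but you do not need it to rank these carriers.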